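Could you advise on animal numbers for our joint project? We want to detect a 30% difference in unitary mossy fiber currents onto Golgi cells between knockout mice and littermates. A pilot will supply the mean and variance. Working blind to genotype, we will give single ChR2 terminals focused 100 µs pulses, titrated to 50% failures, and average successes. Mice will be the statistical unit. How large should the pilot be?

Counting terminals as independent replicates is the familiar danger, and analyzing by mouse avoids it.

Before choosing a number, though, look at what is being replicated. A threshold stimulus delivered straight to a release site may draw only part of its output. Replication makes that partial measurement more precise without making it complete.

Your dim pulses may release only about one vesicle, probably because the terminal depolarizes slowly and takes in less calcium. If the knockout changes how many vesicles a normal spike releases, both genotypes could still look alike. The pilot would then give you the mean and variance of the wrong quantity, and the full study could miss a real difference.

Near-threshold successes can be tardy, variable in timing and less than half the unitary size. Since labs report differing results, use the first pilot recordings to check this in both genotypes. Budget time for an ascending energy series at every terminal, at 80–100 trials per level. Keep the lowest energy at which success amplitude and failures are flat and timing is tight, and confirm isolation there by stepping the small spot aside. Start with a few mice per genotype, and calculate the final numbers from the between-mouse variance of those plateau amplitudes.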